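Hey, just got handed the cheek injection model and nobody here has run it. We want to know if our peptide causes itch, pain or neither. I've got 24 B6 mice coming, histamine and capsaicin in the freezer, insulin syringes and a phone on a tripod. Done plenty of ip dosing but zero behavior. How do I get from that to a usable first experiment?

Start by showing that your controls separate: hindpaw scratching indicates itch, and single forepaw wiping indicates pain.

- With protocol approval, randomize six mice each to vehicle, histamine (50 µg), capsaicin (10 µg) and peptide. Capsaicin needs ethanol and Tween 80 in saline, so match vehicles where possible.
- Shave cheeks two days ahead, and habituate mice individually for 30 minutes daily and before injection.
- Inject 10 µL intradermally, bevel up. Practice on carcasses, since no bleb usually means too deep.
- Film for 30 minutes with mirrors behind, and leave the room.
- Count scratch bouts (paw lift to floor or mouth) and wipes blind, ignoring grooming with both paws.

Use a high, tolerated peptide dose, and follow with a dose range before concluding it does neither.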